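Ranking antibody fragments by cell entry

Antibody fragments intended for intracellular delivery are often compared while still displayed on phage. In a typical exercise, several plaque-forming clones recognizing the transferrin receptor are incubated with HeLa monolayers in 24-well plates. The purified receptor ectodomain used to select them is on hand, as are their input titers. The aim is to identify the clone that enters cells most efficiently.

The ranking depends chiefly on removing particles that have bound without entering. These can greatly outnumber internal particles, allowing a good binder to pass for a good carrier. Acid and protease treatments are customary, but a robust phage can outlast the cells being treated. Excess soluble receptor offers a gentler route, since it captures phage as it dissociates and prevents reattachment.

Begin with two washes in culture medium. Cover the cells with medium containing excess ectodomain for five minutes at 37 °C under 5% CO₂, and renew it for a second and third incubation. After five PBS washes, fix the microscopy wells with 4% paraformaldehyde.

Release the remaining cells by brief trypsinization, collect them at 400 × g for four minutes, and wash them twice with PBS. Suspend each pellet in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA at pH 8.0. Vortex for ten seconds, leave for one hour at room temperature, and vortex for another ten. Every assay must include parallel cells spared only the lysis. Titer both preparations, take lysed PFU minus unlysed PFU, and express this internalized count relative to input.

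The calculation is dependable only when unlysed cells yield a small proportion of the total. Otherwise, raise the ectodomain concentration or the number of incubations.

Because the procedure derives from a single polysialic acid-binding phage and cell line, each new pairing requires validation. Cells loaded at 4 °C should return to background, fluorescent phage should persist only inside cells, and free phage should withstand an hour in lysis buffer. A clone that binds essentially irreversibly may need acid or protease after all, with checks on removal and cell condition.

Finally, the fifteen warm minutes of competition blur very short exposures, while intracellular loss of infectivity makes long exposures understate cumulative entry.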